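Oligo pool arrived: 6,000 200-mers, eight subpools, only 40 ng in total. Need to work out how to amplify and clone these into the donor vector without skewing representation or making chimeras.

40 ng is plenty, since 1 ng holds over a million copies of each oligo. My main risk is overcycling, which causes both skew and chimeras.

I'll resuspend to 1 ng/µL in low-EDTA TE, aliquot, and amplify each subpool separately from 1 ng in 50 µL with KAPA HiFi or Q5, 0.5 µM primers and 30 s extensions. A pilot qPCR will tell me where to stop before plateau, probably 12 to 16 cycles. A high shoulder on the trace means fewer cycles, and low yield means more parallel reactions.

Then I'll column purify, clone by Golden Gate (Gibson if there are no Type IIS sites) and electroporate, aiming for at least 100,000 colonies per subpool with vector-only background under 1%. I'll scrape plates and sequence whole inserts to check evenness and chimeras before editing.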